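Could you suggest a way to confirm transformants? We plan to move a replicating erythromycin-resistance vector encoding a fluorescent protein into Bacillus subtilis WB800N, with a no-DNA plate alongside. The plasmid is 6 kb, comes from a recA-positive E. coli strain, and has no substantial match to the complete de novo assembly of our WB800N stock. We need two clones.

Most people would worry that competent Bacillus needs plasmid multimers, but your recA-positive donor should supply them. My own first thought was that you are relying on a stock with a long history, and such stocks can have unadvertised traits that get mistaken for results. A standard mating partner in the mould Neurospora barely mutates duplicated DNA, probably through one faulty gene, and so drags down estimates of the normal rate.

WB800N's hidden trait is a chromosomal pBR322 derivative containing bla, the ColE1 origin, part of tetA and interrupted cat. With vectors sharing those sequences, it can supply false PCR bands and a place for the marker to integrate. Both effects need matching DNA, though, and your vector has none. A de novo assembly includes the foreign insert, so your comparison already covers it.

The ordinary routine will do. Select on erythromycin, restreak a few colonies, run colony PCR with vector primers, and freeze two positives.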